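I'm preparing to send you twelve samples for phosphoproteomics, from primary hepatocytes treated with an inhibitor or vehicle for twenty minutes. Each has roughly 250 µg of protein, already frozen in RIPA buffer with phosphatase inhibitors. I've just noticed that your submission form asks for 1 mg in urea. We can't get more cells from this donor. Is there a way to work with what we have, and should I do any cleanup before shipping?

Yes, 250 µg per sample is workable, and please don't do any cleanup. RIPA detergents interfere with digestion and mass spectrometry, but they are best removed here with all twelve samples together, which avoids an extra thaw and uneven losses.

I would use SP3 bead cleanup, trypsin digestion and small-scale Fe-IMAC enrichment, with S-Trap as a good alternative for the cleanup. Your twelve samples fit in one TMTpro set, so labelling about 200 µg of each gives over 2 mg of pooled starting material, enough for enrichment and fractionation with few missing values. Label-free DIA also works at this input and is the better choice if cost matters or you plan to add donors. Either should give thousands of phosphosites.

Before shipping:

1. Keep the lysates at −80 °C in their current tubes. Don't thaw them to add urea or repeat the protein assay.
2. Put the actual buffer and amounts on the form, and flag them as irreplaceable, low-input samples so we can confirm the workflow before you send them.
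3. Include the full RIPA recipe, inhibitors, volumes and protein assay used, and say whether the lysates were cleared. Standard Bradford assays are unreliable in RIPA, so we may need to recheck by BCA.
4. List the treatments, replicate pairings and harvest batches so we can balance the processing order.
5. Ship overnight on plenty of dry ice, early in the week. If you have spare hepatocyte lysate in the same buffer, even from another donor, include it for a trial run.

The main limitation is phosphotyrosine, which global enrichment covers poorly. If your inhibitor targets a tyrosine kinase, note that on the form, because an antibody enrichment from the TMT pool would be worth adding. Also ask us to reserve about 10 µg of each lysate for total proteome analysis and 20 µg for a confirmatory blot, since you can't go back for more.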